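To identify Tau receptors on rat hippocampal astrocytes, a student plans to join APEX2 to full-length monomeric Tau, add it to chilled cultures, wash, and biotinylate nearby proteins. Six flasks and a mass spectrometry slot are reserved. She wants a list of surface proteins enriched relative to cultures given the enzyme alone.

Attach APEX2 to Tau's C-terminus, and compare both orientations on cells first. Receptor labeling scales roughly as bound fusion × enzyme activity, so an active probe that cannot bind reveals nothing. N-terminal APEX2 can cause exactly that despite intact heparin-binding repeats, apparently by blocking a binding region at that end.

Retained protein also includes background sticking, hence net binding = fusion signal − equimolar free enzyme signal. Measure this by immunoblot across doses around 200 nM, and use the orientation that rises. The evidence comes from one cell line, so verify rather than assume.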